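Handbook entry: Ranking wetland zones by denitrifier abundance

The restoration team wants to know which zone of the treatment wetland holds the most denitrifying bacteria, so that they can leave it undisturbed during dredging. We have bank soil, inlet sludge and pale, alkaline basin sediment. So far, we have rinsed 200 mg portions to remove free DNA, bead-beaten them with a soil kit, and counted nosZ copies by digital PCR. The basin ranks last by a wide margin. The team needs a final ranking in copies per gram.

Each count reflects both the DNA present and the fraction that survives extraction. Even at 200 mg, solids in the bead tube can cost more DNA than their attached cells supply, possibly through adsorption or shielding. Retaining them can help in soil, compost and sludge, yet lose nearly everything in sediment. Measure recovery before ranking.

1. Spike replicates of each matrix with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each. Wait 15 minutes. Whole cells test lysis as well as purification.
2. Detach cells. Per 200 mg of sediment, add 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Mix gently twice for 5 minutes, chilling between. For soil and sludge, use 5-minute PBS washes, first with 5 mM EDTA, then with 0.125% trypsin followed by its inhibitor.
3. Settle solids at 500×g for 10 minutes at 4 °C after each wash. Rewash sediment twice with 400 µL of buffer. Pool each sample's supernatants.
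4. Spin the pool at 10,000×g for 30 minutes at 4 °C to collect cells. Purify extracellular DNA from the supernatant without lysis.
5. Holding buffers constant, bead-beat pellet alone, solids alone and both combined. This is the deciding comparison.
6. Quantify each spike's unique single-copy target in both DNA fractions to reveal crossover, diluting to check inhibition. Percent recovery is 100 × copies per µL of eluate × elution volume ÷ copies added.
7. Wherever the combination yields less than the pellet, omit the solids or extract them separately. Then repeat the nosZ counts and report recoveries beside the ranking.

Sediment evidence is thin and laboratories disagree, so rely on your own pilot. Compare native 16S yields and profiles too, because fresh spikes probably detach more easily than resident cells.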